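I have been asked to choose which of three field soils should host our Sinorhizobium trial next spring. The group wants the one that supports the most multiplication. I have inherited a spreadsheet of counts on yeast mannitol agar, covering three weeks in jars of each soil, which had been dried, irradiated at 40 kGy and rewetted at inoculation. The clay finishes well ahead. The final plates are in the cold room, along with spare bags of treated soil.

I should hold the ranking until I have identified the colonies and incubated each soil without inoculant. The clay's lead only matters if those colonies are ours, and this agar grows plenty of other bacteria.

Can I rely on the dose? No, because drying generally raises radiation tolerance, and organisms like *Deinococcus* can survive. After rewetting, a handful could become millions within three weeks. Each soil could have different survivors, so I might be picking the least sterile one. There is little evidence on how common that is, which leaves me to test these batches.

First I will tally the colony types on the saved plates and run strain-specific PCR on several of each. That gives me f, the fraction that is our strain. For each soil I will calculate net doublings as log2(fN/N0), using the final total N and the day-zero inoculant recovery N0, both per gram of dry soil.

Meanwhile I will set up replicate uninoculated jars at the original moisture and temperature and handle them the same way. I will plate them on the original schedule through day 21, hold the plates at least a week and note the detection limit. An early blank could easily miss rare survivors.

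If those jars stay blank and the colonies are ours, I can rank from the spreadsheet without further sterilization.

If something grows, correcting by f may not rescue the ranking, since competitors could also have held our strain down. I would repeat the experiment, autoclaving the soils in their final vessels within a few days of inoculation and retesting them. I would start with 20 minutes at 123°C for about 50 g of moist, irradiated soil in a 500 mL bottle. Heat alters soil chemistry, so all three get it. Then I would add washed cells, measure day-zero recovery and follow the counts to the plateau, with both checks running, before recommending a field.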